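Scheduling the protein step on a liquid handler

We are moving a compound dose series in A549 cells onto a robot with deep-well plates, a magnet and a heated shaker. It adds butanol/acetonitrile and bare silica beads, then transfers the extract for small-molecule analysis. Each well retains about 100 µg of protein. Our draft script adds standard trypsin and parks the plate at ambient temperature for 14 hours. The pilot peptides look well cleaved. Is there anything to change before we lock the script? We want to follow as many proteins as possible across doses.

Replace the parking step with a short digest on the heated shaker, using heat-stable rapid trypsin. Your wells hold the same solvent-aggregated protein that a tube would, and an ambient overnight digest of that material can lose a fifth to a quarter of the identifications. Good cleavage in the pilot cannot rule this out, since only peptides that leave the beads get scored.

Have the robot dispense 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, followed by 4 µg of rapid trypsin per well. Seal the plate and shake at 1,000 rpm and 60 °C for 60 minutes. Transfer the liquid on the magnet, add 50 µL of 2.5% trifluoroacetic acid, and desalt. This 1:25 dose uses 60% less enzyme than 1:10 for 40 minutes and sacrifices little depth. Do not assume your current trypsin survives the heat.

Support for this protocol is limited, so run about four matched wells under each script first. Choose on protein and peptide counts, sequence coverage and reproducibility.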